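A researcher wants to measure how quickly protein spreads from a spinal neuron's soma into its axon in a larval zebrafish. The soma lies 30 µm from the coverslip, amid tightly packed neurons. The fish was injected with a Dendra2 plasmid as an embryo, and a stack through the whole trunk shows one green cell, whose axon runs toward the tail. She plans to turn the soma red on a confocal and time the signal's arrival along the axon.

The choice of light follows from how red signal is made. After a short exposure, the red protein formed at a point is approximately R = k × C × I × t, where k is a conversion constant, C is the green Dendra2 concentration, I is the intensity and t is the exposure time.

For 405 nm light, I remains appreciable above and below focus. In densely labeled tissue, C is also high there, so extra cells turn red and primed conversion is needed for better confinement.

Here only one cell expresses Dendra2. In all its neighbors C = 0, and therefore R = 0 whatever light they receive. Standard 405 nm conversion is the right choice.

She should record a red baseline with 559 nm excitation, draw a region inside the soma away from the axon, and scan it briefly at low 405 nm power. An immediate image establishes the starting distribution. She can then image at fixed intervals, subtract the baseline, and plot red intensity against time at each distance along the axon.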